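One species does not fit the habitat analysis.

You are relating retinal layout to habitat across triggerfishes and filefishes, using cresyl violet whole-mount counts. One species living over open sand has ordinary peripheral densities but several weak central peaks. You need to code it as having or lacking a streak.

Coding straight from the map risks treating a dissection fault as ecology. Vitreous clinging along the meridian can weaken staining, fragment a streak and hide perhaps half or more of its peak, while sparing the periphery. The map alone cannot prove this, so compare central and peripheral staining on the slide. If the gaps are faint, leave the species uncoded and prepare another retina, clearing the central gel without scraping. Denser sampling will not help. Code separate peaks only when they recur in clean, evenly stained specimens.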